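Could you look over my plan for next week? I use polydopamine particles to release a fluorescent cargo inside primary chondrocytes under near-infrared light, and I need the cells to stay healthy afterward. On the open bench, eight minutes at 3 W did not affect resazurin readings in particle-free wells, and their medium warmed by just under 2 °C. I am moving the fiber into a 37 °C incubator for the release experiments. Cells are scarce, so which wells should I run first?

Spend your first cells on a particle-free power series inside the incubator, because 3 W is likely to injure them there. Starting about 15 degrees warmer can reduce the tolerable power some three to five times. Your small temperature rise would predict a negligible thermal dose, but a bulk reading does not establish how hot the cell layer gets.

1. Try 0, 0.3, 0.6, 0.9, 1.2 and 1.5 W for eight minutes, using your final plate and volume. If you must save wells, keep the lowest powers.
2. Read resazurin a day later. Subtract the blank and normalize to unirradiated wells from the same incubator. Back this up with cell counts and a death stain.
3. Stay below the first decline, with viability of at least 90% across three preparations.
4. Establish a nontoxic particle dose separately, then test release with neither treatment, light alone, particles alone and both.

The size of the drop rests on limited evidence from mouse tumor lines, so let your chondrocytes set the limit. If release is weak, adjust particle loading before you consider raising the power.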